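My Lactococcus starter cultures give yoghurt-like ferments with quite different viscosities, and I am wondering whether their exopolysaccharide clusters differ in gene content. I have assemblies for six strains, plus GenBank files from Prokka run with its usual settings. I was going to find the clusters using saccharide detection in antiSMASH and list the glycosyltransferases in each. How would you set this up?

Keep saccharide detection on, but supply the plain nucleotide FASTAs and add `--genefinding-tool prodigal`. Prokka normally throws out a coding sequence when an RNA prediction overlaps it, even a shaky tRNA on the other strand. antiSMASH accepts existing annotations without filling such holes, so a shared glycosyltransferase could look strain-specific and seem to explain your viscosities.

Line up the newly called proteins by similarity and gene order, and copy the old tags across by position and strand. Nobody can promise that your strains are affected, so test each apparent loss with tblastn.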